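Four days after meeting their antigen, cultured T cells may barely have divided if certain adjuvants are present. Neighbouring cells are releasing two suppressants, nitric oxide and prostaglandin E2. Shutting off the first achieves little while the second remains, but shutting off both brings division back.

A blot of the surface protein annexin A2 can mislead similarly. Plasmin and another protease cut it at nearby sites, so a shortened band persists when plasmin is inhibited. Keeping the protein whole takes two inhibitors. In each case, a real contributor seems idle because its partner finishes the job.

**Exercise**

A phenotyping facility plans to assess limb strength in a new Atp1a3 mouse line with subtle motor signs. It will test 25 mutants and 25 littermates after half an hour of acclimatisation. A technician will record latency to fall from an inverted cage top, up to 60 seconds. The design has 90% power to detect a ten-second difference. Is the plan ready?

**Solution**

Latency, like cell division or a band, is a final product, and can remain unchanged when one process replaces another. The mutation acts as the single inhibitor, weakening ordinary grip. The counterpart of prostaglandin or the second protease is hanging motionless with hooked hind paws and a wrapped tail. The facility risks reporting a weak line as strong.

The plan needs amending. Impaired mice can match wild-type times, probably through this compensation, although the evidence is limited. Power to detect a change in latency therefore gives little assurance against a large strength deficit.

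Film with paws and tail visible, and score movement, hooking and wrapping. Then withdraw the extra holds by using a 3 mm metal rod, about 90 cm long, fixed between posts 60 cm above padding. This is less selective than a second inhibitor, since failure may also reflect poor coordination or trunk control. Run three 60-second trials, recording falls, hindquarter lifting and travel. Count reaching a post as success, and confirm that most controls manage after practice.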